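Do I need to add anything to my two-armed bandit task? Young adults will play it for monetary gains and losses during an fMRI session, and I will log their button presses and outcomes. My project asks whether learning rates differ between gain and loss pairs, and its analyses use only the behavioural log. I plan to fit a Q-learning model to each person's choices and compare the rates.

Confidence rises with the chosen option's learned value, which matters when you attribute brain activity to value. In young adults who rate confidence during monetary gain and loss learning, ratings beat fitted value at predicting ventromedial prefrontal activity during option viewing. Claims about that activity call for ratings and a regression with both variables.

You are only modelling choices, so your learning rates don't depend on what that region tracks. Keep the task as it is, fit separate gain and loss rates for each person, and compare them with a paired test.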